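A reagent reports only on what it can reach. Antibodies applied to intact T cells detect the receptor TIM-3 at the surface and miss the supply inside. Cells cultured for longer hold much of it internally, so they can seem to lose the protein while gaining it.

Likewise, luminous bacteria set in agar over an antibiotic producer can survive at the edges, probably because the drug travels poorly through the gel. Their light makes a real producer look inactive. Both assays understate something, apparently because part of the target escapes exposure.

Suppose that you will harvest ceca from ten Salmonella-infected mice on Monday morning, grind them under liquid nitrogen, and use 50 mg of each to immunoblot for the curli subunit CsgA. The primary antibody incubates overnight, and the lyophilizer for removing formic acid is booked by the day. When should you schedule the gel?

The date depends on how readily acid gets to an embedded target.

| Agent | Target | Obstacle |
|---|---|---|
| Antibody | Internal TIM-3 | Cell membrane |
| Antibiotic | Reporter bacteria | Probably agar |
| Formic acid | Curli | Possibly tissue debris |

Tuesday allows only the single treatment used for cultured bacteria. That can leave tissue curli in the well, making positive mice look negative.

Schedule the gel for late Thursday or Friday, since three rounds are known to release monomer and dimer. Each requires 500 µL of fresh 90% formic acid, an hour at −80°C and 24 hours of lyophilization. Keep the wells attached during transfer, and reserve spare drying days for samples whose signal appears only there.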